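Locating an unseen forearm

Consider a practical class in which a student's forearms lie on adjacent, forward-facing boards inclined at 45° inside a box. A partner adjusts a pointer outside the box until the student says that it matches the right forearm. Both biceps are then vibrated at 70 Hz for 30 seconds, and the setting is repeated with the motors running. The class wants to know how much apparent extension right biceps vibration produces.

Attributing the measured shift to the right biceps alone would understate its one-arm illusion by about a fifth. An illusion of 12° would appear as 9–10°. When forearms are aligned, perception of one apparently depends partly on how its spindle signal differs from the other's. Equal vibration reduces that difference, although most of the illusion survives.

To reveal the contribution, test right-only and two-arm vibration with the boards parallel, and with the left board turned outward 90° at the same incline. Perform at least three trials of each in random order. Start each with a three-second contraction of both arms' flexors at 30–50% effort, and let baselines recover afterwards.

Calculate each illusion as the initial elevation minus the vibrated elevation. Then subtract the two-arm value from the right-only value, and compare this reduction between postures within students. Expect 2–3° with parallel boards and very little with the turned board. Judgements of the left arm itself can confirm that its vibrator works equally well in both positions.

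These values have a slender evidential basis, so the class should estimate its own.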